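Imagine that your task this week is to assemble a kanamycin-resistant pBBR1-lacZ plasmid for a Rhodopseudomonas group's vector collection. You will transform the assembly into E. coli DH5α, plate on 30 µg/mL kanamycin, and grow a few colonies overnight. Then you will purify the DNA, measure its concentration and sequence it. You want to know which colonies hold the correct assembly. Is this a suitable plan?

Yes, it is. You may remember that this plasmid drops below one copy per chromosome when Rhodopseudomonas palustris CGA009 grows aerobically on kanamycin, which is why we default to gentamicin in that organism. But look at the host here. Every culture is E. coli, which kanamycin selects readily at 30 µg/mL, and you will verify the DNA before anyone uses it. This job needs neither a new marker nor a copy-number assay. Plate on kanamycin, prepare the DNA, and keep a clone with the correct sequence.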